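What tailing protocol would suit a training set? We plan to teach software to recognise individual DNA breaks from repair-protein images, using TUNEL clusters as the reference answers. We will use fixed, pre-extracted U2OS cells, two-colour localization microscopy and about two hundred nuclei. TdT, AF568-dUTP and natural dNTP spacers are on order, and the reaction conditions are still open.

Best answer: Your reporter and an unreported additive will pass through the same protein. Such companions tend to displace one another, even when one is there to help. Pharmacologists see this with OCT1, a transporter whose export of one compound can be slowed by a second that was expected to accelerate it, possibly because both need its inward-facing site.

For you, the protein is TdT and the additive is the spacer mix. Natural nucleotides seem to be added far more readily than the bulky dye, so some ends probably get only dark bases. Those real breaks would be marked as negatives, and your software would learn to reject them.

Don't borrow the one-hour, spacer-rich apoptosis recipe, because it loses individual signals. Give the dye the majority, with 50 µM AF568-dUTP to 10 µM total dNTPs, and allow about 12 hours at 37 °C, dark and humidified. Stain with antibodies afterwards. Before collecting the set, vary dNTPs and time on equally damaged samples, and settle where counts stop rising while no-TdT background remains low.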